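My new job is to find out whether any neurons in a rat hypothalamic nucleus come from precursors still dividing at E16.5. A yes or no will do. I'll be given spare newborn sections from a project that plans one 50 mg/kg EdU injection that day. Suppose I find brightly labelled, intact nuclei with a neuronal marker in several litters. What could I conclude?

This is a substantial exposure followed by days of development. A tracer can gradually kill what it traces, leaving a depleted sample that gets taken for normal. In rats, EdU above about 25 mg/kg can cut litter size after just one injection, probably by damaging proliferating cells. That is why someone who needs full litters should use 10 to 25 mg/kg, which still labels well, before paying for extra dams.

Pups may well be lost here. To mislead me, though, the loss would have to affect something I'm claiming, such as a yield, a proportion or an absence. I'm asking only whether such neurons exist. Losing cells or littermates could hide examples, but couldn't supply them.

I would accept the sections as they are, and conclude that some of these neurons descend from precursors replicating their DNA at E16.5.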